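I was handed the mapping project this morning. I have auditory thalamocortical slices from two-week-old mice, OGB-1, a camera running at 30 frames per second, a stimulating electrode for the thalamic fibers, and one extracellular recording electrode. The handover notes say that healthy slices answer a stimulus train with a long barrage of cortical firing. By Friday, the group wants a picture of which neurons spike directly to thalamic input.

Those barrages must be UP states, and my camera cannot tell their spikes from direct ones. My first instinct is to stimulate gently. But a few excitable deep cells may ignite the network before most direct targets fire, so gentle stimulation would cost me the cells I want. That ordering isn't firmly established, so I'll run an intensity series too.

I need strong input with a quiet network. I'll image over the largest early layer 4 response, move the electrode to layer 5, and find a current at which four pulses at 40 Hz give UP states trial after trial. Then I'll change to high-divalent ACSF (4 mM CaCl₂ and 4.2 mM MgCl₂, leaving out phosphate and sulfate).

The deciding check is that UP states disappear while the early field potential stays the same. If they survive, I'll ease the current down and repeat both baths. Then I'll average nine or more clean trials, score ΔF/F above three baseline standard deviations over about 130 ms, and wash out.

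I could still miss cells, since divalents raise threshold. I'll also patch some responders for latency and finish with CNQX plus APV to catch antidromic ones.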